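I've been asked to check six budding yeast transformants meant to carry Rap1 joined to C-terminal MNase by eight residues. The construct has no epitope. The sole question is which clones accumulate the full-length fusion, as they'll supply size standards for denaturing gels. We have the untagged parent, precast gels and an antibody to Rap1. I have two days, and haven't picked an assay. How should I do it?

That is very little tether for an enzyme attached away from the binding surface. Such an enzyme can be intact yet unable to touch its substrate, which is probably why this Rap1 fusion gives no detectable cleavage in ChEC-seq.

These clones may well fail to cut, then. But that misleads only someone who needs cutting, or reads binding from it. I need a polypeptide of the right size, and it will run the same way after boiling in SDS whether or not it ever touched DNA.

An ordinary immunoblot will do. I'll run extracts of all six beside the parent and probe for Rap1. I'll keep the clones whose band shifts up by roughly 17 kDa, with no parental band remaining and little degradation.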